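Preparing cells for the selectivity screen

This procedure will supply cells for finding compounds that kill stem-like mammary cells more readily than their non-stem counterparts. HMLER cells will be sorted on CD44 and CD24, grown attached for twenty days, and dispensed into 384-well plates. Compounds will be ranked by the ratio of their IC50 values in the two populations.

Most people would reach for serum-free mammosphere medium to protect stemness. Within two weeks of attached growth, however, the stem-like population contains epithelial cells and the non-stem population dies, leaving no meaningful ratio.

1. Default to complete medium with 10% serum, because both phenotypes last about a month in it.
2. Pilot both attached fractions in each medium for 14 days, because outcomes differ between laboratories.
3. Compare viability, morphology and CD44/CD24 with the fresh sort to reveal loss or mixing.
4. Expand once a medium keeps both alive and distinct. Otherwise, screen soon after sorting.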